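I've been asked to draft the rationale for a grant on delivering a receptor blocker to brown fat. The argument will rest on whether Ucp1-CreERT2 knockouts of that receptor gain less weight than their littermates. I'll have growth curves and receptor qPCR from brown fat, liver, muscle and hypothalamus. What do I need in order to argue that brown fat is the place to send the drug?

My argument needs the phenotype to originate in brown fat, and this panel skips a candidate site. With Ai9, this driver can show recombination in a small fraction of choroid plexus cells. Whether our receptor gets deleted there is an open question.

I'll request a broad reporter survey, name any extra sites, and get sensitive genomic PCR for our recombined allele on choroid plexus, with tamoxifen-treated Cre-negative controls. If deletion there could explain a weight difference, I'll put an independent driver ahead of the delivery work in the proposal.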